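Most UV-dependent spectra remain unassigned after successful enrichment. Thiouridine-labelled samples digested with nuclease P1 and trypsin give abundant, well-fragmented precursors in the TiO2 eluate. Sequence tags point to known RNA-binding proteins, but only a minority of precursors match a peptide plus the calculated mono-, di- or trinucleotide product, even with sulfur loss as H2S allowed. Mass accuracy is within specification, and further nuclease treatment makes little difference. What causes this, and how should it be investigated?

Most likely, these are real crosslinks whose masses are missing from your adduct list. Although P1 leaves 5′-monophosphates, the commonest adduct can be one nucleotide with two phosphates. First search again with 4-thio-UMP minus H2S plus HPO3 (C9H12N2O11P2, +385.9916 Da) added as a cleavable adduct.

Its share may vary, so also run an open search in MSFragger against the tagged proteins plus decoys, from about -150 to +1,200 Da. Allow unshifted fragments, since nucleotide adducts are labile. Plot precursor mass minus peptide mass, and look for shifts shared by several peptides and absent without UV.

- Alternative nucleotide products are likeliest. Look for offsets from your calculated masses of 79.966 (phosphate), 18.011 (water), 15.977 (sulfur/oxygen exchange), 15.995 (oxidation) or 2.016 Da (hydrogen loss).
- Metal adducts or in-source fragments usually coelute with their parent. Sodium adds 21.982 Da and iron 52.911 Da. Improve desalting for metals, or soften the source for fragments.
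- Peptide assignments may be incomplete. Allow semitryptic cleavage, extra missed cleavages, isotope errors and, if you used urea, carbamylation.

Inspect about twenty strong spectra for nucleotide marker ions and fragments retaining the 94.017 Da base remnant. A phosphopeptide carrying the monophosphate also gives +385.9916 Da, so check that fragments show unphosphorylated serine, threonine and tyrosine, and that the shift survives lambda phosphatase, which acts poorly on nucleotides. Then add the supported shifts and their neutral losses to a restricted search of an independent replicate, controlling FDR separately for crosslinks.

If shifts remain unexplained, compare an irradiated sample without thiouridine, then use isotope-labelled RNA to establish whether they contain RNA at all.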